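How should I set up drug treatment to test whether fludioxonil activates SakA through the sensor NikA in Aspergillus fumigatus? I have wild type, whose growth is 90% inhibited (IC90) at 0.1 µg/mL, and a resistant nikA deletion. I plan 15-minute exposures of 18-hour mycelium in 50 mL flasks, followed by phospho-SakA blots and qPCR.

Best answer: You are deleting one entry point and measuring something further down. If anything else can generate that signal, it will fill the gap and get mistaken for the route you know about.

Protein producers meet this when engineering bacteria to insert phosphoserine. In some hosts, failed insertion puts in an ordinary amino acid, so plenty of full-length protein appears although the intended route is barely working.

Your band is as silent about its origin as their yield. With excess drug, it could rise in the mutant and persuade you that NikA hardly matters.

Under your conditions, signaling needs NikA at 1 and 10 times the IC90, but partly bypasses it at 100 times, by an unknown mechanism. Resistance on plates doesn't prevent this. So treat both strains with vehicle and 0.1, 1 and 10 µg/mL. Compare each with its own vehicle control as well as untreated wild type, since the mutant's resting phosphorylation is elevated. Judge dependence at the lowest doses that clearly activate wild type, and report that range.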